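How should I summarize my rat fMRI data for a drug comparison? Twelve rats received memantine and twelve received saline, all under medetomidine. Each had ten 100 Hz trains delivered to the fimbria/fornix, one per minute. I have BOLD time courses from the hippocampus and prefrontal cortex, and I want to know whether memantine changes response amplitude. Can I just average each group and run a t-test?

Sort the sessions first. In roughly half, expect the first hippocampal response to stay elevated long after stimulation, probably reflecting afterdischarges. These rats also respond differently to late trains, so even without train one, an uneven mix can mimic a drug effect.

Blind to treatment, label each first hippocampal response prolonged or brief, and use that label for both regions. Average trains five to ten per rat, then compare treatments within each class. Report class counts and the all-animal comparison too, since memantine might change class membership. The evidence is limited, so split only if recovery times form two clusters.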